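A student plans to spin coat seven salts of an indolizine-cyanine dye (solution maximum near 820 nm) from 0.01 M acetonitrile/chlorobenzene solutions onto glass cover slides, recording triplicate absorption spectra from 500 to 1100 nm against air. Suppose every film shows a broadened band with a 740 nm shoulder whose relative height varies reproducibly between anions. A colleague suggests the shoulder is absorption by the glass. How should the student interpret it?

Because the reference is air, the slide does contribute to every spectrum, so the question is whether it could produce this feature. Cover glass is very thin and almost transparent from 500 to 1100 nm. Its main effect is reflection at its two surfaces, which removes roughly 8% of the light and adds a nearly flat offset of about 0.04 absorbance units. Trace iron absorbs very weakly and broadly towards 1050 nm, and gives no feature at 740 nm. The same glass also lies beneath all seven salts, so it has no way to supply a shoulder that changes reproducibly with the anion.

The dye accounts for the feature readily. A wavelength of 740 nm lies about 1300 cm⁻¹ above the solution maximum in energy, which is a typical vibronic spacing for a cyanine. In a film, the chromophores are close enough to couple, and face-to-face (H-type) stacking moves intensity into this same higher-energy region. A spread of local environments broadens the whole band. The anions now sit directly beside the cations, so their size and shape affect spacing and stacking, and hence the height of the shoulder.

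The student should therefore assign the shoulder to the dye, most likely as a vibronic band enhanced by H-type aggregation, and read its varying height as evidence that the anion influences how the dye packs and interacts in the film. It is not absorption by the glass.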